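A marker judged specific after a limited search may also label populations that nobody examined. For example, Ucp1-CreERT2 mice are used to delete genes in brown fat, yet the line also acts in a few cells of the choroid plexus, a small brain structure that organ sampling misses. The general lesson is to inspect everything a marker selects, by independent means.

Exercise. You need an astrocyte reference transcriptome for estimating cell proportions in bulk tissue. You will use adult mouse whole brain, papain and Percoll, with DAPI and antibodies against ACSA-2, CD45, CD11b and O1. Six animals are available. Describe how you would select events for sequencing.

Solution. A single positive marker defines the reference, so anything sharing it becomes part of the definition. ACSA-2 takes the place of the mouse line, and weakly stained events are the neglected site. Including them could make your model assign neuronal and vascular RNA to astrocytes.

In this preparation, ACSA-2-intermediate events carry both kinds of RNA through viability, singlet and exclusion gates. Neurons need not survive intact for their RNA to be sequenced. Keep those gates, then distinguish high from intermediate staining, using the populations' different scatter as a guide. Test high-only, combined and unsorted samples by qPCR for Syt1 and Tie1. Tighten the boundary until both are strongly depleted, and build the reference from high events alone.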